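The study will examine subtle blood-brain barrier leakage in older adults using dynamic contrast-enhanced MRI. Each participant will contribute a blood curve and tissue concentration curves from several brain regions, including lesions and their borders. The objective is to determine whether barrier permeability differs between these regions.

Contrast accumulates according to both wall permeability and wall area, and the Patlak slope approximates their product. We will therefore model slopes by region, allowing for repeated measures, with and without plasma volume (vp) as a covariate. We will present regional vp, its effect and both sets of contrasts with confidence intervals. Because published directions conflict, lesion and border vp will be checked directly.

An increase that withstands adjustment will be considered suggestive. One that does not will leave permeability unresolved, because lesions may contain fewer, broader vessels with less surface for their volume.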